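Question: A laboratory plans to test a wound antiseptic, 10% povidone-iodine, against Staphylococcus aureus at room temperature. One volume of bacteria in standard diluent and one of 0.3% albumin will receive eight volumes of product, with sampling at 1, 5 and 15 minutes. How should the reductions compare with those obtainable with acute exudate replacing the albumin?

Model answer: A purified protein is representing a body fluid, and pared-down conditions can inflate susceptibility. Flies deprived of their microbes, for example, can die from normally tolerated amounts of solvent, by an unknown mechanism. For such a bias to arise, the omitted material must make a difference against the particular agent. It does against dilute hypochlorite, probably because exudate peptides use up the chlorine.

This product, though, is 10% povidone-iodine, whose killing in this test does not detectably differ between albumin and equally diluted acute exudate. Expect similar reductions. The laboratory should keep its standard diluent and 0.3% albumin, neutralize at the planned times, and report the results as usual.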